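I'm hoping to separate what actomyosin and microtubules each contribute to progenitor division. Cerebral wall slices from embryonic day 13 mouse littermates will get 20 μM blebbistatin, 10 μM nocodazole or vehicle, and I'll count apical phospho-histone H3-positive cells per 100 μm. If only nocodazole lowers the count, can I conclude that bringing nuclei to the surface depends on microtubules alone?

Geometry could produce that pattern. In these slices, brief blebbistatin treatment leaves endfoot size and mitotic density essentially unchanged, whereas your nocodazole dose lengthens the apical surface about 1.2–1.3-fold, diluting the same mitoses by roughly 20%.

Labs get differing results, so check yours. In the matched sections you count, trace the surface between the same landmarks, and divide each drug's length by the vehicle length. Where it has grown, multiply that drug's density by the ratio, a workable correction for this single axis. Do that before assigning either filament system a role.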